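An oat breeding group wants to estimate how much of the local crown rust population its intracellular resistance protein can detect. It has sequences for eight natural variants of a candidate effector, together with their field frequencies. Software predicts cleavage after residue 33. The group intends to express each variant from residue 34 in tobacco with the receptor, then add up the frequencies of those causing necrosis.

The sum is meaningful only if a green patch reflects the variant itself. Consider what necrosis requires.

First, the protein must reach the receptor. A retained signal peptide directs it towards secretion, so full length works for some effectors and fails for others.

Second, it must keep the residues needed for stability and recognition. If the earliest is residue r, deleting k residues preserves them only when k < r. A small change in k can therefore switch the response off. Cleavage software does not estimate r, and predictions beyond about 30 residues deserve suspicion, although that threshold has thin support.

Since r is unknown, sample k. Obtain complete spliced coding sequences and try k = 0, 20, 26 and 33, plus a second predictor's site. Each deletion runs from nucleotide 3k + 1 through the stop, behind an added start codon. Compare them in one vector, with and without the receptor, beside a known recognised pair.

Count a variant if any version reproducibly gives receptor-dependent necrosis. Where possible, recheck negatives in resistant and susceptible oats before summing.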